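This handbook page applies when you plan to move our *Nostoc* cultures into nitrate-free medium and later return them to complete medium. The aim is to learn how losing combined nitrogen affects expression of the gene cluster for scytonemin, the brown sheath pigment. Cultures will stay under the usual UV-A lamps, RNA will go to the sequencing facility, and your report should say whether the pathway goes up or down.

1. Start three deprived flasks and three controls, so that treatment effects can be separated from flask variation.
2. Harvest at the same clock time every day, to avoid confusing daily rhythms with stress. Take RNA, scytonemin per cell and a stress measure together, so that they can be compared.
3. Keep harvesting after nitrate is restored, because product can rebound ahead of some transcripts. We accept the workload, although this schedule's advantage over a reduced one is unproven.
4. Request stranded libraries. Unstranded ones add antisense RNA to a gene's count.
5. Analyze every gene of the cluster separately. In the known case, a *Microcystis* strain lacking nitrogen, cells contain less microcystin while that cluster's genes variously read lower, higher or indistinguishable from controls. The verdict there depends on which gene is picked, so check agreement in *Nostoc*.
6. Attach the gene's name to any finding of no change, because it cannot vouch for the others.
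7. Display all genes beside the pigment data. Adopt a single marker only after it has tracked both in this strain, treatment and time window.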